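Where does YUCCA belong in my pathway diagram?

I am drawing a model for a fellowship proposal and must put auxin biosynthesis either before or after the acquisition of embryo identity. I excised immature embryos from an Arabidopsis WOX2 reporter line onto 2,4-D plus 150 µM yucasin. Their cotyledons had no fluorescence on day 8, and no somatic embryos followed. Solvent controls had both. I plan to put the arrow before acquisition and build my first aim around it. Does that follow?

Hold off on the arrow. Embryos laid on yucasin immediately after excision can all die, and a dead cotyledon gives neither reporter expression nor somatic embryos. Both observations could therefore have one trivial cause, which your solvent controls would not reveal. Check your bright-field images for growth or for bleaching and arrest. Without evidence of survival, this run cannot place the arrow anywhere.

Here is how to get data that can.

First, and above all, give the tissue a day without inhibitor. Start every bent-cotyledon embryo on solid B5 with 4.5 µM 2,4-D and 2% sucrose. Treatment will still begin about five days before new identity is detectable.

The next day, move both groups to fresh medium of the same recipe, with yucasin or matched 0.1% DMSO. Include 50, 100 and 150 µM, looking for a dose that cuts yield but spares the explants. Keep a running record of survival and growth. Only one laboratory has described the early deaths, without details, so an immediately treated group is a useful check.

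Image daily from day 5 through day 9, because one snapshot can miss a transient signal. WOX2 normally comes on weakly in cotyledons on days 6–7 and brightens one or two days afterwards.

On day 14, transfer to half-strength MS with 1% sucrose, omitting 2,4-D, and count embryos after another week. Confirm specificity using L-kynurenine and IAA rescue. Titrate these yourself, since doses for the more sensitive AHL15 overexpression system may not suit 2,4-D cultures.

In living explants given 150 µM from day 1, expect the signal to appear and then fade. If it does, draw your arrow at maintenance of embryo identity. Leave a role in acquisition open, because residual synthesis or auxin made on the first day could still have helped cells get started.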